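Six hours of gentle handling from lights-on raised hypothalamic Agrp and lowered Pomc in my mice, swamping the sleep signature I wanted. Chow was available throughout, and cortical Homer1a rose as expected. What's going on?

Most likely your mice are in energy deficit. Higher Agrp with lower Pomc is the classic fasting response, and mice kept awake can burn extra fuel without eating more, losing about 5% of their weight despite available chow. This varies between setups, so check yours. Cold adds to the deficit if the mice are kept out of their nests. The other candidate is handling stress, since corticosterone also raises Agrp. Homer1a supports their having been awake but doesn't separate these causes.

Run a small pilot, weighing chow (allowing for spillage) and comparing each mouse's weight with its own at the same time on two baseline days. Measure glucose, beta-hydroxybutyrate, leptin and corticosterone at collection. Greater weight loss, higher ketones and lower leptin than in controls point to a deficit. High corticosterone without those changes points to stress.

If weight falls, pair-feeding or removing food from both groups equalises intake, but not expenditure. Add an undisturbed group fasted to a similar weight loss, check that they still sleep, and collect all groups at the same time without refeeding. Changes that fasting reproduces may be metabolic, while those separating deprived mice from both controls are your best sleep candidates.

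To reduce the deficit, put pellets on the floor or give both groups palatable food, let mice finish meals, leave the nest in and keep both groups at about 26 to 28°C, with a week to acclimatise. Confirm that weight then holds. For stress, habituate them for several days and use novel objects instead of touch.

If the shift persists, shorten deprivation to three or four hours. Dissecting the arcuate separately also helps, as both transcripts are concentrated there. Your existing cortex samples remain the better place to look for the sleep signature.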